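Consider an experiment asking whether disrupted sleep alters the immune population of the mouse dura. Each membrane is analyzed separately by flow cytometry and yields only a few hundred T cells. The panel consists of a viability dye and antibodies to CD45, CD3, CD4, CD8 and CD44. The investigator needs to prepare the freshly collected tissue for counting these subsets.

Proceed directly to digestion. Dura is kept whole for an initial incubation when cytokine staining requires stimulation, because stimulating already dissociated cells reportedly reduces their viability. This panel measures surface markers alone, so there is no stimulation for the cells to endure. Digest each fresh membrane for 30 minutes at 37°C in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Break it up by pipetting, filter at 70 µm, wash twice in cold PBS, and stain as usual.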